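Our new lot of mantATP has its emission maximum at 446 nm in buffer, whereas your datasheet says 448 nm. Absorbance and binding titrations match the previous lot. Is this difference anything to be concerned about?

No, a 2 nm difference is nothing to be concerned about. The mant emission peak is broad, and its apparent maximum commonly varies by a few nanometres with wavelength calibration, slit width and whether the spectrum is corrected for detector response.

Your matching absorbance and binding titrations are better evidence that the new lot behaves like the old one, so go ahead and use it as usual. Record 446 nm with the lot number and instrument settings as your reference for next time.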